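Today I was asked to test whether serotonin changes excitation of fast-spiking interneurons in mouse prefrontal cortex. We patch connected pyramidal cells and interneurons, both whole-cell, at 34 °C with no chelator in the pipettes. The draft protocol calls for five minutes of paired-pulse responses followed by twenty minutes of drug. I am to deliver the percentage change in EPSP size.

Ordinarily I would compare before and after, but that credits serotonin with anything the pipettes do. In rat layer 5A, presynaptic dialysis alone appears to raise release, nearly doubling EPSPs while lowering failures and paired-pulse ratio. Layer 2/3 stays stable, so I cannot assume either behaviour here. I will first record untreated pairs for 50 minutes. If they drift, I will hold one partner for at least 45 minutes and replace the other, testing each direction. The cell whose replacement restarts the drift is the likely source, and I will time a plateau baseline from its break-in.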